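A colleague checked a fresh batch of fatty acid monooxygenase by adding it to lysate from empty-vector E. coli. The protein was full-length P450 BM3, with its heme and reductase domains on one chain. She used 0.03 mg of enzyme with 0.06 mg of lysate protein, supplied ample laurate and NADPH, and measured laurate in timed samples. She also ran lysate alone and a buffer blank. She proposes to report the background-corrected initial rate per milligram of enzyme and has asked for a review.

Go ahead and calculate specific activity as (initial rate with enzyme − initial rate with lysate alone) / 0.03 mg. The design supports that calculation.

A dose of half a milligram per milligram of lysate protein would be worrying for a multicomponent oxygenase that depended on the lysate for its partners. In those assays, surplus oxygenase can lower the total rate, probably by tying up scarce coupling protein or ferredoxin, and one would titrate from around 0.1 mg per mg. Her enzyme carries its own reductase domain and needs no separate partner protein. Each addition brings its electron transfer machinery with it, so there is no lysate partner pool to exhaust. She has no reason to reduce the dose to that ratio or to add other proteins.

The ordinary care for an enzyme assay is enough. She should fit the early, linear part of the time course, before laurate or oxygen runs low, and use the buffer blank to check for nonenzymatic loss. She can then report nmol of laurate consumed per minute per mg, together with the temperature, pH and substrate concentrations.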